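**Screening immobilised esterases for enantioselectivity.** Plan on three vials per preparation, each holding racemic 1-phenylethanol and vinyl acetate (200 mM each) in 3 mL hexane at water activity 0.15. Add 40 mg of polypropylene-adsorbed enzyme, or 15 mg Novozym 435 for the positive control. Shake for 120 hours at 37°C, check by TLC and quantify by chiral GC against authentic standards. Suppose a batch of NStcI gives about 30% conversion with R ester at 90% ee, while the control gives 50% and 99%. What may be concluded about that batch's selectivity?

Let's first turn the numbers into something comparable, because product ee depends on conversion. For an irreversible resolution, E = ln[1 − c(1 + ee)] / ln[1 − c(1 − ee)]. With c = 0.30 and ee = 0.90, we get ln(0.43)/ln(0.97), or about 28. The control comes out well above 200.

Could unselective background acylation over five days be making a better enzyme look mediocre? Our S ester amounts to 1.5% of the starting alcohol, so background would need to supply a good share of that. The control makes only about 0.25% S ester in the same medium over the same time. Even if all of that were background, correcting for it would only lift E to the low thirties, and polypropylene is an unlikely catalyst.

Could the reaction run backwards and erode the ee? The released vinyl alcohol becomes acetaldehyde, making acyl transfer effectively irreversible. There is little water for hydrolysis, and at 30% conversion we should still have ample donor, so this effect should be small. We can check that the remaining alcohol is near the predicted 39% ee in favour of S.

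We can conclude that this batch is R-selective, with E of roughly 28 under these conditions. That is moderate, useful selectivity, clearly below that of Novozym 435. The lower conversion reflects the activity of the amount added, and running longer would enrich the remaining alcohol while lowering the ester's ee.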